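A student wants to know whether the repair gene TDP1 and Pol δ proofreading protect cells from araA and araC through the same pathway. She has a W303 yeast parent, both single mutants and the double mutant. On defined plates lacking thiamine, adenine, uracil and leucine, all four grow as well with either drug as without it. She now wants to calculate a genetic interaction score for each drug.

**1. Can these plates reveal an interaction?**

They cannot, because the drugs are largely inactive. Yeast takes up enough on this medium but adds the first phosphate inefficiently. A score near zero would say nothing about the pathways.

**2. Which genes should she introduce?**

All four strains should receive human ADK (adenosine kinase) for araA and human DCK (deoxycytidine kinase) for araC, in one integrated construct. The familiar combination of a transporter and one kinase adds unnecessary uptake, and DCK alone may activate too little araA. The drug assignments reflect substrate preferences, which single-kinase strains would let her check.

**3. How does she then obtain a meaningful score?**

She titrates from roughly 10–20 μM, following threefold spot dilutions for five days beside a kinase-free control. She picks doses that spare the engineered parent and partly inhibit the proofreading mutant. She blots both kinases, since uneven expression could imitate an interaction. Finally, she quantifies growth relative to the parent, W, and calculates W(double) − W(first single) × W(second single), with and without drug.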